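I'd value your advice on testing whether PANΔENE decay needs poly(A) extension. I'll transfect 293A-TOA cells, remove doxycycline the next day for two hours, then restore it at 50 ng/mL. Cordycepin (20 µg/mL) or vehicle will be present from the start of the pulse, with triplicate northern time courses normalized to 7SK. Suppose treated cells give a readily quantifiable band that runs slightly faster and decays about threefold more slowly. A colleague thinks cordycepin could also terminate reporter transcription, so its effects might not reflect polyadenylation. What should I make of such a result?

Cordycepin can terminate transcription, but that would mainly reduce how much reporter you make during the pulse. You have enough to quantify, and each decay curve is measured against its own starting signal after doxycycline shuts transcription off, so a lower yield won't lengthen the half-life. Any further inhibition of residual transcription would, if anything, make decay look faster.

Termination within the gene would also produce scattered fragments. A distinct, slightly faster band instead fits a complete transcript with a shorter tail, as expected when poly(A) polymerase incorporates cordycepin.

Your colleague's mechanism therefore doesn't explain the threefold stabilization. I would take the result as good support for poly(A) extension promoting rapid PANΔENE decay.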